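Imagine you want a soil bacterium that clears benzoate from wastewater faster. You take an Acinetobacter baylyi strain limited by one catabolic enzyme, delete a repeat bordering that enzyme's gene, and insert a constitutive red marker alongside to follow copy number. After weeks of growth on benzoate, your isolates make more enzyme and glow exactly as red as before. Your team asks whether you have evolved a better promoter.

Ask yourselves what the cell gets paid for. It gets paid for enzyme, and red protein earns it nothing. If a duplication takes the enzyme gene and stops one base before the marker, selection is perfectly satisfied. So more red suggests more copies, but the same red settles nothing.

You will object that we deleted the repeat. That shut the busiest road, yet duplications also form without repeats. And look at their competition. A particular substitution appears roughly once in ten billion divisions. A rare duplication can beat that, and once two copies sit side by side, recombination readily makes more.

So count the gene you selected. Pick colonies, keep their time off benzoate short, and do qPCR for that gene and a faraway single-copy locus. Subtract reference Ct from target Ct, then subtract the same difference for the ancestor. With efficient reactions, two raised to the negative of that number is your copy number. Minus two means four copies.

Sequence the promoter from those same colonies, and rebuild any change in the ancestor before claiming it works. Which route wins depends on your strain and selection, so you have to measure it.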